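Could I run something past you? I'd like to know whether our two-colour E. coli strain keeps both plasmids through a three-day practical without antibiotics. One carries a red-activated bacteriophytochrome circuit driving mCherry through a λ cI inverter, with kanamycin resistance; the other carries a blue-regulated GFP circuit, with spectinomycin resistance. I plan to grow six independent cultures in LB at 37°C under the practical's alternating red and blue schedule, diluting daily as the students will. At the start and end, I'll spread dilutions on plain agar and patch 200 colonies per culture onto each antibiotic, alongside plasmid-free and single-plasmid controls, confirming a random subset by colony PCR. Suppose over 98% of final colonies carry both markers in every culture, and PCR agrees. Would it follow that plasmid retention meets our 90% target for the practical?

Without antibiotics, plasmid-free cells can arise at division and spread if they grow faster than their neighbours. A retention test therefore needs to reproduce both the number of generations and the expression burden of the real exercise. Using the practical's dilution routine and alternating illumination does this, including any cost of making the cI repressor and the fluorescent proteins.

The sampling method could mislead if it concealed cells that had lost a plasmid, but plain agar allows those cells to form colonies. Further loss during colony growth is unlikely to inflate the result, because a resistant patch implies that the founding cell carried the marker. Kanamycin and spectinomycin resistance act inside the cell, so rescue of sensitive neighbours is much less plausible than with ampicillin. Spontaneous resistance or cross-resistance would be exposed by the plasmid-free and single-plasmid controls, with PCR providing a separate check. Chromosomal integration of a marker is far too rare to be a likely explanation in six independent cultures.

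Sampling error is also small relative to the margin. With at least 197 of 200 colonies carrying both markers, a rough lower 95% confidence limit is 96% for each culture, comfortably above the target. Intermediate sampling would add little, since retention is unlikely to fall substantially and then recover without selection.

Retaining a plasmid does not guarantee that its circuit works. A mutation could disable the inverter, or inadequate biliverdin could leave the bacteriophytochrome unresponsive, while resistance remained intact. Those possibilities concern colour output, however, and the stated claim concerns only carriage in the strain and conditions the students will use.

On the supposed results, it would follow with high confidence that retention meets the 90% target for this three-day practical. The risk that the assay overstates retention enough to change that conclusion is very low, so the test should go ahead as planned, with no additional controls needed.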